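Dear Tomas,

Antibody against von Willebrand factor is meant to show where endothelial cells release that protein. Added during secretion, it also traps it. Combined with an actin-disrupting drug, it makes granules fuse with already-fused granules far more often, probably by stalling membrane retrieval. Neither does much alone, so the drug wrongly takes the credit.

Giving a reagent to both groups, then, doesn't guarantee that its influence cancels. Keep that in mind for your project.

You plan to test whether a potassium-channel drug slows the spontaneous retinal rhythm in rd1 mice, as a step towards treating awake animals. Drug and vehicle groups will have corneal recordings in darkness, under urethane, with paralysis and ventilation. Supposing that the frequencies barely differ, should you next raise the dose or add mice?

I'd first examine what both groups share. Anything that touches the working tissue can move the starting point and change how a treatment acts. Your anaesthetic stands where the antibody stood, although the error could run the other way: an already slowed rhythm might have little room to slow further, and you would discard a useful compound.

That masking is conjecture, but the altered baseline has some direct, if limited, support. Urethane puts the rd1 peak at 7–8 Hz and narrows it to roughly 1 Hz, for reasons unknown. Ketamine/xylazine gives a width near 5 Hz and a frequency of 10–15 Hz, consistent with isolated retina, even when mice are paralysed and ventilated.

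You can't omit anaesthesia as one omits an antibody, so replace it. Repeat drug and vehicle under intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg). Time your 10% ketamine supplements in unparalysed mice first, and follow heart rate throughout. Estimate the drug's effect separately under each anaesthetic. If urethane was hiding it, slowing should emerge under ketamine/xylazine.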